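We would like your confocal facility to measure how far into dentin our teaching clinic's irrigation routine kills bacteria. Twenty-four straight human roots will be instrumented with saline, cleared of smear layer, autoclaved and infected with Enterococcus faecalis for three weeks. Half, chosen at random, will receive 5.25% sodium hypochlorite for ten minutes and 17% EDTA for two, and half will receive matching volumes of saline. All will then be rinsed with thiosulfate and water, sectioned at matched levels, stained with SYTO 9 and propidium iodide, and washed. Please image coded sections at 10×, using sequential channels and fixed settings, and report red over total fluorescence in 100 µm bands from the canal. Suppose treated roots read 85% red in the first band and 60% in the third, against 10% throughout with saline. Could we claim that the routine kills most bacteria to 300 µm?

Random allocation, matched section levels and coded imaging make it unlikely that anatomy or the operator would create so large a difference. Sequential channels limit bleed-through, and thiosulfate stops the hypochlorite from continuing to kill or attacking the dyes. Death from starvation or sectioning must also be modest, since the saline roots undergo both and read only 10% red.

The harder question is what is fluorescing. At 10×, bacteria about a micrometre across are not reliably distinguished from the walls of their tubules, so each band sums light from cells and from a much larger volume of dentin. Red over total represents the damaged fraction of bacteria only if the dentin contributes little. Yet dentin has its own fluorescence and can retain dye, and the irrigants change it. Hypochlorite oxidizes its organic matrix, while EDTA removes mineral, exposes collagen and widens tubules. Treated dentin could therefore lose green background or hold more propidium iodide, even after washing. The saline roots cannot exclude this, because their dentin never receives that treatment.

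Either change would raise the red fraction without any additional killing. It would also be strongest beside the canal and fade as the irrigants penetrated less, so a fall from 85% to 60% fits altered dentin as well as it fits dead bacteria. Hypochlorite very probably does kill near the canal, but the claim depends on the third band. If just 25 of every 100 units of light there were red from the matrix, the bacterial reading would be 35 out of 75, or 47%, and “most” would be lost.

The size of this background is unknown, so those readings alone would not support the claim. The study should include uninfected, autoclaved roots carried through both irrigation routines and identical staining and imaging, with absolute red and green intensities compared band by band. If their signal is negligible beside that of infected roots, it becomes reasonable to report that most remaining stained bacteria have damaged membranes out to 300 µm.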